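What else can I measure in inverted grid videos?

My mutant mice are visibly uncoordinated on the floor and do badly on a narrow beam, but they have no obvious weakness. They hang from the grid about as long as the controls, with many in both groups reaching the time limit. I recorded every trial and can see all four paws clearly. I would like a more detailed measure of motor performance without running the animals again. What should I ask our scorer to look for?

Count the times a mouse frees its hindpaws while its forepaws keep hold, and tentatively score that in its favour. It is tempting to call these slips, but healthy mice can do it upwards of ten times as often as ataxic ones, probably because they can manage with less support. An error count that includes them may point the wrong way.

Keep your scorer blinded, with separate tallies for plainly missed grasps, grip loss followed immediately by a fall, and forelimb releases. The last has no assumed direction.

Then count and time the pauses, which should increase with impairment. Expect many to be shorter than three seconds. Try a one-second minimum on coded sample videos and settle it before full scoring. Similar hang times let you compare raw counts, but still report latency and how many reached the limit.

Evidence across models is lacking, so use your beam data for Spearman correlations within each genotype. If releases track poor crossings or early falls, reconsider them. Neither score rules out tiredness or reduced exploration.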